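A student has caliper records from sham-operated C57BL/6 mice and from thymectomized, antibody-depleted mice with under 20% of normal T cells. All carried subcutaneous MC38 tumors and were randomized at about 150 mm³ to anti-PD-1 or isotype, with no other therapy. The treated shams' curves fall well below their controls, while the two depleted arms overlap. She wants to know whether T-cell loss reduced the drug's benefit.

Start with how the volumes arise. Under roughly exponential growth, log V(t) = log V(0) + rt, with a separate rate r for each arm. The benefit within a host is B = r(isotype) − r(anti-PD-1), so the quantity of interest is D = B(sham) − B(depleted).

D can be misleadingly close to zero in two ways. Just-palpable tumors may respond even with few T cells, making both benefits large. Advanced tumors may resist even in shams, making both zero. That second case is when giving chemoradiotherapy first can separate the hosts.

Here the shams respond and the depleted mice apparently do not, so neither problem applies. She needs no chemoradiotherapy and can analyze the experiment as it stands.

Fit log volume in a mixed model with host, treatment, time and their interactions, allowing each mouse its own intercept and slope. The three-way interaction estimates D. Report its confidence interval, since significance in only one host does not establish a difference. Laboratories disagree on whether MC38 this large responds, so she should confirm the pattern in another cohort.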